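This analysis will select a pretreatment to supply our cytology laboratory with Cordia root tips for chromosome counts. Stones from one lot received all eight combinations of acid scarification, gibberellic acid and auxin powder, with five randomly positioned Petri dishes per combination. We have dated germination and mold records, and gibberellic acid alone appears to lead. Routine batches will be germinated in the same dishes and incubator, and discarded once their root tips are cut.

A dish ranking can mislead when stony seed is later sown in watered, draining soil, where hormone alone may fail and an unpromising combination may succeed. Here, routine batches stay in dishes until harvest. The screen already reproduces the conditions of use, so we will choose directly from its results.

1. We will define success as a stone producing at least one healthy root long enough to sample by the final scoring day. The denominator will be all stones plated, including those that molded.
2. We will tabulate successes and failures for each dish and plot the proportions by treatment. Dishes will be excluded only for recorded handling errors, such as mislabeling.
3. We will fit a binomial model with a logit link and treatment as an eight-level factor. If replicate dishes vary more than binomial sampling allows, we will use a quasibinomial model.
4. We will report each combination's estimated success rate with a 95% confidence interval. Keeping combinations separate matters because a step can help in one and hurt in another while averaging to zero.
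5. We will compare treatments with one another and with untreated stones, adjusting for multiple comparisons. We will adopt the highest-yielding treatment, breaking close ties by simplicity and then by speed. If gibberellic acid alone holds its lead, acid and auxin will be dropped.
6. We will size batches by dividing the number of rooted stones needed by the lower confidence limit of the chosen rate. The dated records will tell us how far ahead to plate them.
7. We will log the yield of each routine batch. If a later lot fails to germinate, we will test its viability before reconsidering the treatment.

No container trial is needed, because emergence from soil has no bearing on this supply of root tips.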